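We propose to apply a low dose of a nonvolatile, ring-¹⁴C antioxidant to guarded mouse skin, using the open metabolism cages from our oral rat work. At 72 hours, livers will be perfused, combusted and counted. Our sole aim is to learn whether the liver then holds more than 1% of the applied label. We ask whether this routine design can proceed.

Residual blood could inflate the liver counts, but perfusion takes care of that.

I paused longer over the transfer of a rat design to mice, since what holds in one system is easily projected onto another. Fluorescent proteins ranked for brightness in a tube, for instance, can rank differently in an embryo. The corresponding hazard here is exhalation. Neither rat data nor oral mouse data limit the CO₂ that mice release after skin dosing, which can be around a quarter of absorbed label. Absorption summed without air traps would then be too low.

That error needs a sum with a term missing, and this proposal calculates no such sum. It divides directly measured liver activity by the known applied activity. The mice may well exhale label, but catching it would change neither number.

I recommend proceeding in open cages without traps. Count the livers as described, and compare the percentage of applied label with the 1% criterion.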